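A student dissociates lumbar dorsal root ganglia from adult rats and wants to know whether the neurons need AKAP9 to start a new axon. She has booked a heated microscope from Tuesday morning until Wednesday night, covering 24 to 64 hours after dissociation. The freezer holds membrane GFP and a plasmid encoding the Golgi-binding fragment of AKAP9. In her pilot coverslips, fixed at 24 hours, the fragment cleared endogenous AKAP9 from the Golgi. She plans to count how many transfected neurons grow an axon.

**1. Does the pilot justify filming neurons that express the fragment?**

No. It shows displacement at 24 hours but says nothing about later health. The fragment reduces viability too much for long recordings. Dying neurons grow no axons and inflate apparent failure, while survivors may be weak expressers. She should use fluorescently marked CRISPR knockout. Although existing protein must turn over, knockout delivered before plating acts fast enough to lower AKAP9 by 48 hours and block initiation through 64 hours.

**2. How should she run the experiment?**

She should nucleofect about one million fresh cells, roughly one rat's yield, with membrane GFP and a BFP-marked Cas9 construct targeting AKAP9. Each plasmid is used at 0.5–1 µg, with at most 2 µg in total, and the medium is replaced after two hours. She needs a non-targeting control and preferably independent guides. GFP-positive, BFP-negative neighbours give another comparison.

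She should stain parallel dishes for AKAP9 and GM130 at 48 hours, without assuming depletion at 24. GM130/γ-tubulin proximity ligation checks for lost recruitment, which is transient and so requires time-matched controls.

She then films every 10–20 minutes from 24 to 64 hours with 20–50 ms exposures and scores the first sustained axon blind. For each rat, she divides initiating neurons by viable, initially axonless neurons. She reports deaths and pre-existing axons separately and checks that survival matches controls.

**3. What can she conclude if most controls initiate and few knockout neurons do?**

With depletion and survival confirmed, she can conclude that initiation needs AKAP9, though this says nothing about elongation. Knockout affects the whole cell, so implicating the Golgi pool takes short fragment experiments, such as staining at 24 hours or brief EB3 movies near 36. Evidence on depletion timing and the fragment's safe window is thin, so she should validate her guides and count surviving fragment-expressing cells over time.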